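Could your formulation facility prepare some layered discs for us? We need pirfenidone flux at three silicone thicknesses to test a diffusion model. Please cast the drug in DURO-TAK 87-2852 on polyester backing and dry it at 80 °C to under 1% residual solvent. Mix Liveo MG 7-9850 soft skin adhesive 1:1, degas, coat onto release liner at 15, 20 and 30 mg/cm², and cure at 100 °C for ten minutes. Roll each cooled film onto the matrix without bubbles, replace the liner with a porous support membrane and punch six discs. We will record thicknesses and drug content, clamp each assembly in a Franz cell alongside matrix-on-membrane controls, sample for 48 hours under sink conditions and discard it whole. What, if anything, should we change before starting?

The construction puts a drug-loaded acrylic behind silicone layers roughly 150, 200 and 300 micrometres thick. Curing the silicone separately keeps its platinum catalyst away from pirfenidone and acrylic residues, and spares the drug a second heating. Measured thicknesses, drug assays and matrix-only controls make this look ready to prepare.

Were a careful operator to end up with unusable discs, the likeliest failing step would be removing the liner. Its chemistry is unspecified, and ordinary release liners are coated with silicone. MG 7-9850 cures by addition of silicon hydride groups to vinyl groups. Applied as a liquid and heated, it can penetrate a silicone release coating and react with residual groups there, anchoring itself to the surface it is supposed to leave.

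That seems a real risk here. The cured material is a soft gel, and the transfer depends on it gripping the acrylic more firmly than the liner. Even moderate anchoring could stretch it, tear it or lift it from the matrix, destroying the uniform thickness the model needs. Casting directly onto the porous membrane would avoid peeling, but liquid silicone could fill the pores and add an unknown diffusion barrier.

Drug loss during drying is less troubling because content will be measured. Pirfenidone will begin entering the silicone upon lamination, which affects the model's starting condition but does not invalidate the construction. The controls help account for support resistance, and any depletion over 48 hours can be calculated from cumulative release. Since the assemblies are discarded whole, the layers never need separating afterwards.

I would specify a silicone-free fluoropolymer release film, such as FEP, that tolerates the 100 °C cure, and otherwise keep the protocol. Before coating the full batch, I would take one piece at 15 mg/cm² through curing, lamination and peeling, confirming that it leaves a continuous layer on the matrix and no weighable residue on the liner. I am fairly confident that ordinary siliconised liner would cause trouble, and moderately confident that the replacement will release cleanly on the first attempt.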